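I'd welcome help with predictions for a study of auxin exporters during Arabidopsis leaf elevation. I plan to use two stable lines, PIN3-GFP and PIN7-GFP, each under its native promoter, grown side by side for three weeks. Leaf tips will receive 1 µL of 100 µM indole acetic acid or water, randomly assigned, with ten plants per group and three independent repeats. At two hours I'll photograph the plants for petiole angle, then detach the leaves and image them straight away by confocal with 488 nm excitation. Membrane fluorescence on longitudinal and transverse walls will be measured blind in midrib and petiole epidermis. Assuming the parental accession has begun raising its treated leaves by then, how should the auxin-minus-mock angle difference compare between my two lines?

Consider what the leaf experiences. A droplet lands on its tip, auxin enters and travels along the midrib, and cells on the lower side of the petiole begin elongating faster than those above. The leaf stays attached throughout those two hours, and you have stipulated that this is long enough for the parental accession to respond. Both lines have PIN3 and PIN7 working in that pathway, whichever one carries the label.

The tag or an extra gene copy could alter transport. To separate the lines, though, it would have to substantially change auxin delivery or its distribution across the petiole. These fusions are generally functional, native promoters keep expression in broadly the normal tissues, and the exporters overlap in function. A generous 100 µM dose also makes a small difference in transport capacity unlikely to limit the response. An insertion effect is possible, but nothing here points to one, and subtracting each line's mock removes differences in resting angle and shared daily movement.

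The leaf is then cut, mounted and illuminated, which interrupts auxin flow and changes its orientation to gravity. Prolonged waiting could affect PIN localisation, but prompt imaging limits that. More decisively, the photograph has already been taken, so none of this can change the angle you recorded.

I would expect a positive auxin-minus-mock angle difference of about the same size in both lines, and close to that of the parental accession. It will probably be modest at two hours, when elevation is still developing. PIN3-GFP and PIN7-GFP may well differ in brightness or in their distribution between longitudinal and transverse walls, but that would reflect which protein you can see and would not imply that one line should lift its leaves further.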